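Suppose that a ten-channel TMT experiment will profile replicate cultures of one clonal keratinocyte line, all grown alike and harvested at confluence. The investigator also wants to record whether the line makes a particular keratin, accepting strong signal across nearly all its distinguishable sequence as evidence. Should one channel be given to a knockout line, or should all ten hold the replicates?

Calling one member of a close family present in pooled samples invites caution. When a batch mixes positives with negatives, a negative channel can show nearly complete coverage, probably through co-isolation and reporter interference. Calls then require intensity comparisons with known negatives in that batch, and independent confirmation.

For a line to borrow coverage in this way, however, some other source in the pool must supply the protein. Here every channel holds the same clone under the same conditions, and the conclusion concerns that clone. Whichever culture contributed a peptide, the line made it. Strong signal along the sequence is also unlike the scattered traces of ordinary background. The investigator should fill all ten channels with replicates and read the identification as planned.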